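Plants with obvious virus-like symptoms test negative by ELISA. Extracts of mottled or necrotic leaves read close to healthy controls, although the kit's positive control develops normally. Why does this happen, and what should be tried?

Most likely the plants carry a virus or strain that the antibodies don't recognise. The positive control shows that the reagents work, but not that they suit your virus or your sap. In order of likelihood:

1. The kit has the wrong target. Test for other viruses of that crop, or use broader assays such as potyvirus group ELISA or genus-level PCR.
2. The tissue contains little virus. Titres fall in necrotic leaves and hot weather, so combine young, newly symptomatic leaves from several shoots.
3. The sap interferes. Grind fresh tissue cold in buffer containing 2% PVP and about 0.13% sodium sulphite to counter phenolics and oxidation.
4. The cause isn't a virus. Consider viroids, phytoplasmas, mites, herbicide drift or deficiency, especially the last two if damage is uniform.

One plate will narrow this down. Run fresh extracts at 1:10, 1:50 and 1:250, alongside equal amounts of positive control spiked into buffer and into symptomatic sap. A weaker spike in sap indicates interference. If samples turn positive on dilution, use that dilution routinely.

If the spike reads normally and samples stay negative, move to RT-PCR with a plant internal control, then high-throughput sequencing at a diagnostic laboratory if needed. Freeze some symptomatic tissue at minus 80°C now, and keep affected plants apart meanwhile.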